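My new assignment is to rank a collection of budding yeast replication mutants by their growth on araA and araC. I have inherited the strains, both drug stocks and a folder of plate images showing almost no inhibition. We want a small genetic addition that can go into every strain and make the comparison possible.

My instinct is to copy BrdU strains, with one transporter and one kinase. But which step actually limits these drugs? On defined medium without thiamine, adenine, uracil and leucine, enough gets inside. What I lack is the initial phosphorylation. Deoxycytidine kinase (DCK) should cover araC, but it is poor with araA, and I cannot count on yeast's adenosine kinase.

So both of my genes will be kinases: **human ADK and human DCK**. I will integrate them together at LEU2, fix any ade2 or ura3 defects and use exactly that medium.

Next I need doses. I will start near 10–20 μM and adjust until an engineered Pol δ proofreading mutant is inhibited while the engineered parent and a kinase-free control grow. I will follow threefold spot dilutions for five days and blot both proteins, so that I do not end up ranking expression levels.

The pair is known to suffice in W303, so this pilot matters more if our background differs. I will reserve hENT1 for a weak response despite good expression.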